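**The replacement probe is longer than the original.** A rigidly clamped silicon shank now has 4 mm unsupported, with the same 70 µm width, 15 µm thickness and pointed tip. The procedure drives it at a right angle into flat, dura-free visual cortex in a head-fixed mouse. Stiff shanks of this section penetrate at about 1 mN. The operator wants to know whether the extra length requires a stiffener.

The standard check assumes a pinned tip (K = 0.7), which fails when the tip skates or the tissue rolls. Curved, mobile, sheathed nerves and ganglia therefore need K = 2. Here, entry is perpendicular to flat, immobilized cortex, so keep K = 0.7.

Calculate the buckling load as π²EI/(KL)², with I = wt³/12, using your width w, thickness t, length L and E = 169 GPa. The result is about 4.2 mN, roughly four times the entry force. Insert the replacement as usual, without a stiffener.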